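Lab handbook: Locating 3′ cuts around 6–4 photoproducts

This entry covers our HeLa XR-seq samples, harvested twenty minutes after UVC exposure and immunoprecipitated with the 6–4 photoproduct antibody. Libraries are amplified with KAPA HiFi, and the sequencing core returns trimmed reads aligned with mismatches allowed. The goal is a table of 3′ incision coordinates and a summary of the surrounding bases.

Most people would remove the shortest reads and count the remaining ends. However, fragments lacking a 3′ adapter can amplify when the primer binds adapter-like insert bases. Trimming removes these, producing false ends at otherwise believable lengths.

1. Retrieve three genomic bases past each 3′ end, on the read's strand, because wrongly trimmed bases reappear there.
2. Calculate, per length, the proportion matching the adapter's first three bases, divided by the product of their background frequencies. Pooling would dilute the warning sign, which is enrichment strongest in short reads.
3. If enrichment appears, delete matching reads of all lengths. This step matters most. Extending them cannot work, since the original ends are lost.
4. Inspect two-base matches but keep them, because removal wastes many genuine reads. Regard leftover adapter-like motifs as doubtful.
5. Filter background sites identically, so that the depletion we created is not read as biology.
6. Build the table from the surviving reads. Do not validate it by cytosine deamination, which does not mark 6–4 photoproducts.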